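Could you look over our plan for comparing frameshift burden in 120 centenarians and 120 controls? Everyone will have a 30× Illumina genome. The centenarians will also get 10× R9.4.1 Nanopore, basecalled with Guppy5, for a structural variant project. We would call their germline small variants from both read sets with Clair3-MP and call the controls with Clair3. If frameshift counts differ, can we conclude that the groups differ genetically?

No, because the calling alone could create that difference. At your depths, expect Clair3-MP to have roughly triple the overall error of Illumina-only Clair3, even though it was trained on that coverage mix. Indels are its persistent weakness, and those are what you are counting. Your centenarians would have more data but less accurate calls, and recruiting more people would not remove the bias.

Results differ between labs, so measure the gap in yours. Choose a truth sample excluded from model training and sequenced with your chemistry, and downsample one chromosome to your depths. Call each platform separately with your best caller for it, then call them jointly. Score SNPs and indels separately, both overall and in coding regions. Divide the joint error, 1 − F1, by the error of the better single platform. A ratio above one means that combining costs accuracy.

For the burden analysis, both groups need the same pipeline. Call all 240 people with Clair3 on Illumina alone, and keep the Nanopore reads for the structural variant project.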